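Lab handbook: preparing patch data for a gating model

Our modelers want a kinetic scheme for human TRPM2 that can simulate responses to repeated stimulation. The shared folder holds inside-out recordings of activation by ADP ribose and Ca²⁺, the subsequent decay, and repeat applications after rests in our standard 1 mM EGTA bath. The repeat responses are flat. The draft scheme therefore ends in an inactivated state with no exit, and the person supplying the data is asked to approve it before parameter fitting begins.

Measure recovery at low picomolar Ca²⁺ before approving a one-way step. EGTA leaves about 1 nM, which inactivated human channels appear to bind tightly enough to hide their exit.

1. Wash with 10 mM CDTA, 140 mM Na-gluconate and 10 mM PIPES (pH 7.1, NaOH), because this allows partial recovery.
2. Omit Mg²⁺, which competes for CDTA, and ADP ribose, which stabilizes the trapped state.
3. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP in all baths to maintain PIP₂ and block TRPM4-like currents.
4. After inactivation, probe over ten seconds to several minutes with a few 1–2 s agonist pulses, since each inactivates recovered channels. Fit normalized peaks against wash time alone for a time constant and plateau.
5. Compare equal EGTA and CDTA washes on one patch. The human evidence is only qualitative, and CDTA might also strip structural metals.
6. If only CDTA restores current, model the exit as k₀/(1 + [Ca²⁺]/K), using the Ca²⁺-free rate k₀ and inactivated-state dissociation constant K. These washes fix neither precisely, and exit may remain negligible at cellular Ca²⁺.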